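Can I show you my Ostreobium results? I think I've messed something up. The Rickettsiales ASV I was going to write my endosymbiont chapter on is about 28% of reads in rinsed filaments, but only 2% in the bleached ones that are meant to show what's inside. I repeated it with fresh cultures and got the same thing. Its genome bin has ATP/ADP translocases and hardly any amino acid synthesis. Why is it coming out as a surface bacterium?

I doubt you've messed up, and I'd still bet on it being inside, because a real endosymbiont can drop this far after bleaching. Rickettsiales are almost all intracellular, and ATP/ADP translocases with little amino acid synthesis fit that life well. The bleach may be reaching the interior, though that's unproven. Ostreobium filaments are only a few micrometres wide and lack cross walls, so hypochlorite entering through the wall or torn ends could destroy DNA in the cytoplasm, while bacteria protected in surface biofilm persist. Or your bacterium may replicate inside but have a more numerous extracellular stage that bleach removes. Either would repeat perfectly with fresh cultures.

It could also be a proportion effect, with other reads rising after bleaching. A true surface lifestyle comes last, although it's possible, since Deianiraea, a member of the order, lives on the outside of Paramecium.

Look first at the plastid reads in your unfiltered tables. If they collapsed along with your ASV, that points strongly to internal damage. Then run qPCR for the ASV and a host gene such as tufA on the extracts you already have, comparing copies per amount of starting material. If both fall, the bleach probably got inside. If neither does, it was proportions. If only the ASV falls, either many of its cells are outside, perhaps as an infectious stage, or it is more vulnerable than the plastids. Sequence 18S too, in case a stray protist is the real host.

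For the next attempt, let the filaments heal for a few days after handling, then split one culture among rinsing alone, your current treatment, and a gentler series, say 0.1% hypochlorite for 15, 30 and 60 seconds, quenched with thiosulfate. Follow a known surface bacterium too, looking for a dose that removes it while sparing host DNA. There may be none, in which case use repeated sterile seawater washes and see whether your ASV stays with the host as the others drop.

For the chapter, the deciding evidence is FISH with a specific probe on plenty of unbleached filaments, with confocal stacks, a calcofluor wall stain and a nonsense probe control. Clear the chlorophyll with ethanol first, and fall back on TEM if probes won't penetrate. Until then, give both percentages and call it closely associated, with its location unresolved. Their ratio doesn't tell you the share living inside. I wouldn't change your chapter topic over this.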